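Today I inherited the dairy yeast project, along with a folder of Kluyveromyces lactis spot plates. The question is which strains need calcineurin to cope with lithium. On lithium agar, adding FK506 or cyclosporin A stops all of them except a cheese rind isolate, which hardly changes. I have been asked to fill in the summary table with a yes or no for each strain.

I cannot enter "no" yet. The compounds use separate partner proteins, yet both could leave calcineurin working in this isolate, however well they stop its relatives. I expect a knockout to fare worse, though evidence for that is slim and comes from another fungus. I need two independent knockouts per background, compared with drugged and undrugged parents, with and without lithium. Even a knockout that grows on agar could lose its edge in broth, so I will follow shaken triplicates for up to 96 hours. Meanwhile, my entry is "unresolved, probably underestimated."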